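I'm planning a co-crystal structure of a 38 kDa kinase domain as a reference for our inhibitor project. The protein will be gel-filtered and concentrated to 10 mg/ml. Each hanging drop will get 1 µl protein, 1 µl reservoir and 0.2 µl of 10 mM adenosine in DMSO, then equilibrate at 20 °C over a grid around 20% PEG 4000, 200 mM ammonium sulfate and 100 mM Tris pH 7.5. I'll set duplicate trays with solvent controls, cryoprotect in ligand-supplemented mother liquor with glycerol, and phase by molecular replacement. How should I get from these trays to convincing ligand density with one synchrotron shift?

Your drops will start at about 0.9 mM adenosine and 0.12 mM protein, a seven- to eightfold excess. That gives roughly 90% occupancy if the dissociation constant is 100 µM, though only about half if it is 1 mM. I can't tell where your kinase falls, but this is a reasonable starting concentration.

There are few convincing ways to lose that ligand. Adenosine should remain dissolved at this level and is stable at pH 7.5 and 20 °C. Conversion to inosine or adenine would need a contaminating enzyme, which is possible over a long incubation, but nothing about your gel-filtered preparation suggests one. Sulfate may occupy the phosphate sites, which adenosine does not need. The likeliest escape is by diffusion during cryoprotection, and your supplemented mother liquor already prevents that.

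The initial 9% DMSO could alter nucleation and reduce how much the drops shrink, but the grid gives you latitude and the solvent controls share the effect. A more misleading risk is interpreting water or a carried-over nucleotide as adenosine. Crystals from those controls would reveal either, and at around 2.5 Å or better a well-occupied nucleoside should have a recognizable shape.

Set the trays as designed. Take a dozen or so of the best co-crystals and a few solvent-control crystals, rank them quickly at the beamline, and spend most of the shift on complete datasets from the best three or four and one control. Run molecular replacement with a ligand-free model and refine the protein before building anything in the pocket. You can be convinced when that unbiased difference map shows both adenine at the hinge and its attached ribose, recurring across crystals and absent from the control.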